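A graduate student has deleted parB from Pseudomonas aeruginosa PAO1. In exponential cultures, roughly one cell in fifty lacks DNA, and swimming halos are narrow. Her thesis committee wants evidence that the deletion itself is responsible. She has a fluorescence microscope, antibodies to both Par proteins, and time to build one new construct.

Start from how an empty cell arises. A mother cell divides with its chromosomes misplaced, so the outcome depends on the partition machinery in that cell at that time. ParA and ParB stabilize each other, and either shortage or surplus disturbs segregation.

A blot, however, averages millions of cells and resolves small differences poorly. Normal bands therefore do not imply normal partitioning. A plasmid can oversupply protein even uninduced, and an integrated copy can give normal bands while segregation and motility stay defective. The latter observation rests on one allele in one background, and imbalance is only its likely explanation. Still, it follows that failed complementation cannot clear the deletion of blame. Rebuilding the original locus restores sequence, copy number and regulation together, which dictates the procedure.

1. Clone wild-type parB with both flanks into a suicide vector carrying sacB. Select integration, expecting this intermediate to remain defective.
2. Counterselect on sucrose. Because excision can leave either allele, confirm by PCR and sequencing that the deletion, vector and duplication are gone.
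3. Grow parent, mutant, integrant and revertant together and sample at the same phase, since minimal medium or stationary phase can each roughly double the mutant's anucleate fraction.
4. Count about 1,000 cells to detect the defect and at least 5,000 to support full rescue. The chance of seeing no empty cells at frequency p is about exp(−Np). Setting this to 0.05 gives an upper bound of 3/N, or 0.06% for 5,000.
5. Measure growth, swimming and swarming separately. Blot both proteins, and look for two to four symmetric ParB foci by immunofluorescence.

A recovered revertant maps the defect to the replaced region, while a verified but defective one suggests a secondary mutation. Reversion leaves neighbor and partner effects open. Since nulls also lose ParA, a later comparison should use a partial deletion retaining ParB's first 90 residues, which can preserve ParA.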